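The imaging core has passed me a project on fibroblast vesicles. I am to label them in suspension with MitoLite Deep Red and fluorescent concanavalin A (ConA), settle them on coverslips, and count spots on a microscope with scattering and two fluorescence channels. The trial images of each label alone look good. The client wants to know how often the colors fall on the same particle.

My biggest decision comes before the microscope. A single dye cocktail is tempting because these reagents bind different things, but ConA present from the outset can wipe out most MitoLite signal. Perfect image registration would not recover those spots. Blocked access or quenching might be responsible, though neither is proven, and either would follow the sample onto my coverslip.

I will let MitoLite work alone in the dark at room temperature, trying an hour initially. Then I will add ConA straight into that tube and mount at around two hours.

How will I know it worked? The evidence comes from tracking particles in liquid, so imaging needs its own check. From one preparation I will make both single stains, an unstained control, a cocktail and my staggered version, keeping doses, dye times and camera settings matched. For each color I will divide fluorescent spots by scattering spots, then divide that fraction by its single-stain counterpart. If it falls further below one than replicates explain, I will extend the MitoLite step or cut the ConA before scoring any overlap.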